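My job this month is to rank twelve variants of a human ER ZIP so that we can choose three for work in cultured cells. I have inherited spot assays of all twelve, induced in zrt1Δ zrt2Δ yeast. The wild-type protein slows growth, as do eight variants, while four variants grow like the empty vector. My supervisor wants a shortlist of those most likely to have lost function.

I should test for TPEN rescue before ranking anything. Even this host can apparently suffer from excess cytosolic zinc, so the healthiest strains may carry the inactive variants. I will spot everything, including the vector, on galactose with and without 20 µM of this cell-permeable chelator, using less if the vector suffers. Added zinc could simply stress sick cells further.

If the strain expressing wild-type ZIP itself improves, slow growth plausibly reflects transport, and I will shortlist from the four healthy variants after checking expression. With only one transporter as precedent, I cannot assume that rescue.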